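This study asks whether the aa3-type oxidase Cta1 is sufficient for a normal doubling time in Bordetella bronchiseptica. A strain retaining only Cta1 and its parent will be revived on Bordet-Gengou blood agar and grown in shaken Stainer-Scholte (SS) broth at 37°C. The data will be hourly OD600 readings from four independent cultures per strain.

Doubling times will be estimated from cultures passaged on SS agar, because this mutant fails in broth directly from blood agar despite being capable of nearly normal growth. Both strains will be restreaked once on SS agar containing the broth's supplement. Single-colony starters will then be grown and diluted to an OD600 of 0.1.

Because support comes from one mutant background, we will also inoculate broth equally from each agar. Growth only from SS agar will be attributed to culture history, subject to sequencing for suppressors. Only failure from both will suggest a defect in this broth.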